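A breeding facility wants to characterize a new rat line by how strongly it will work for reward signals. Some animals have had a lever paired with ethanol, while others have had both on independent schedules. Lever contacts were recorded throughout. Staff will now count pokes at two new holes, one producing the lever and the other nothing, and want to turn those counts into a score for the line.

The reward was ethanol, so first-session counts may miss reinforcement. Both holes collect background poking, which active minus inactive, D, removes. Unpaired rats capture the lever's intrinsic appeal, leaving score = D(paired) − D(unpaired).

This score may turn positive only in some later sessions, and only among lever-engaging sign-trackers. Therefore, calculate it for four daily unrewarded tests, also examining sign-trackers separately. Exploration is an unconfirmed cause, and brief habituation cannot guarantee early detection.

Check your own time course, because laboratories differ. Elsewhere, food cues commonly work in one session without reported habituation.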